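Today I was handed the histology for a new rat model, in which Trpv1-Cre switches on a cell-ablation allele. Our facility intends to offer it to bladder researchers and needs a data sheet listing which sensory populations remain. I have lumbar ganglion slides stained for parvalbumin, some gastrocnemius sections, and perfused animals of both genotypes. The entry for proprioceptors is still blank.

Proprioceptors differ in gene expression according to the muscle they serve, so one muscle cannot vouch for the rest. In mice, embryonic Trpv1 lets Cre mark a group that supplies back muscles and contacts the median motor column. My gastrocnemius sections would miss that group entirely. My lumbar slides would dilute it, since back-type cells form around a tenth of mouse L3-L4 proprioceptors but over half at mid-thoracic levels.

I therefore need more tissue from ablated rats and littermates. I'll dissect T6-T9 ganglia separately and count cells with both parvalbumin and Runx3, since parvalbumin alone includes some touch neurons. I'll total the innervated spindles and tendon organs in matched pieces of erector spinae, using VGLUT1 and neurofilament. Then I'll count VGLUT1 contacts on ChAT-labeled cell bodies and proximal dendrites, comparing median and lateral columns within lumbar sections.

I don't know that rats share the mouse pattern. A reporter cross, scored for labeled proprioceptors at each level, would tell me. For now, anything I enter from these slides must say "hindlimb proprioceptors only."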